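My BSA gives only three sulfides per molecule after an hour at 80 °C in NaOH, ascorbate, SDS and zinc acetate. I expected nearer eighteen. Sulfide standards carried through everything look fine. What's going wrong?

My best bet is the ascorbate. Alkali liberates sulfide from BSA without a reductant, and ascorbate can sharply lower the yield in hot NaOH, though why is unclear. Sulfide standards don't test that release step.

1. Run BSA with and without ascorbate, keeping the SDS and adding about 40 mM zinc acetate before heating.
2. If still low without it, run 1, 2 and 4 hours at 80 and 95 °C in screw-cap tubes with fresh NaOH or 0.2 M trisodium phosphate, which is more reproducible. If yield climbs, use the plateau conditions. If it barely moves, try doubling the NaOH.
3. Spike sulfide into a BSA digest alongside. Poor recovery means protein is disrupting precipitation or color development, so use less BSA and wash the pellet before acidifying.
4. Check concentration at 280 nm (0.667 for 1 mg/mL), and confirm the BSA isn't reduced or alkylated, since the reaction depends on its 17 sulfur bridges being intact.

If it stays low, try fresh BSA alongside lysozyme, which has four disulfides.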